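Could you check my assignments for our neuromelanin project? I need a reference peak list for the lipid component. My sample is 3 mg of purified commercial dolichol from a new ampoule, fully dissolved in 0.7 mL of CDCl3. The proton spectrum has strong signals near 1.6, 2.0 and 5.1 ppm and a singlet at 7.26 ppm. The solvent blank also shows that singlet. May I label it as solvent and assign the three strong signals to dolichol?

Yes, go ahead with the spectrum you have. A blank becomes inadequate when you extract a barely soluble solid, such as isolated neuromelanin. So little pigment enters solution that loosely held compounds from the pellet can look like major components, and assignments must wait for repeated extractions and a diffusion measurement. Your tube contains a purified compound that dissolved completely. No pellet is present, and no extraction has enriched minor impurities relative to the main substance.

First, reference the spectrum to residual chloroform at 7.26 ppm, which accounts for the singlet in both tubes. Next, correct the phase and baseline and integrate as usual. Assign the signal near 5.1 ppm to dolichol's olefinic protons, those near 2.0 ppm to its allylic methylenes, and those around 1.6 to 1.7 ppm to its methyl groups on double bonds. Take ordinary care with the methyl integral, since water in this solvent appears near 1.56 ppm.

Finally, record the solvent and temperature beside your shifts. The reference list is then ready to use.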